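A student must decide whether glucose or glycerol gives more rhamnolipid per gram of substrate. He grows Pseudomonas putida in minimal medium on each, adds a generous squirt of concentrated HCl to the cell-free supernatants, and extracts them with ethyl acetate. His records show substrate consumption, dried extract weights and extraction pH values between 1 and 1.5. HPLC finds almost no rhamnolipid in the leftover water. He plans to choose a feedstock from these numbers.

**Does the depleted water validate his yields?**

No. Product can leave the water yet lodge in an interphase between the liquids. Losses can exceed half and may differ between cultures, reversing the ranking.

**What should he change?**

He should extract fresh supernatant at pH 3.0, correcting overshoot with NaOH. Both excessive and insufficient acid promote interphases.

**What must he verify before choosing?**

For each culture, he should calculate recovery as organic-phase rhamnolipid mass divided by starting mass, using HPLC concentrations and measured volumes. The optimum is uncertain, so poor recovery calls for testing nearby pH values.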